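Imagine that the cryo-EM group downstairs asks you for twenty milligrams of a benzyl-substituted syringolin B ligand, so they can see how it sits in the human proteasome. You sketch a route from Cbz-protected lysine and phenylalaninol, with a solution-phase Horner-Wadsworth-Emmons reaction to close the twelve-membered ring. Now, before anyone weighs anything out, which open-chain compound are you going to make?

If you drew both amides as NH, expect only about a fifth of your material to become the ring. Put a 2,4-dimethoxybenzyl group, Dmb, on the lysine epsilon nitrogen, and you get about eighty percent.

Please don't write down "substitute an amide," because it matters which one. Move that same group to the amide beside the aldehyde in this phenylalaninol-derived chain, and the ring doesn't form. You've done the whole synthesis to obtain unreacted aldehyde. We don't know why, but we do know where the group belongs.

You fix its position through the order of steps. While the epsilon amine is still free, give it 1.2 to 1.3 equivalents of 2,4-dimethoxybenzaldehyde, 1.1 of acetic acid, and sodium cyanoborohydride, in methanol at forty degrees overnight. Only then do you phosphonoacetylate, couple, oxidize and cyclize. Four hours in nine-to-one TFA/thioanisole at fifty degrees takes off Dmb and Cbz, ready for the side chain. So for our friends downstairs, your first flask is the reductive amination of lysine.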